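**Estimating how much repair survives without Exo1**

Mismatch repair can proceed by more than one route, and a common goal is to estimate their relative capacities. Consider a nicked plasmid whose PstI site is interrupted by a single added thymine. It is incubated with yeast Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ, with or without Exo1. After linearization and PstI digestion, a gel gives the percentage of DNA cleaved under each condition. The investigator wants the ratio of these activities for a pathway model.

A raw ratio can exaggerate Exo1-independent repair. Even at unrepaired sites, PstI nicks the strand without the insertion, and a nearby Mlh1-Pms1 incision in the other strand completes the break.

Pair each condition with a reaction missing polymerase alone, retaining Msh2-Msh6 and the entire incision machinery. Subtract each partner's percent cleaved, then divide the corrected Exo1-free value by the corrected Exo1-containing value.

Omitting Msh2-Msh6 provides no valid blank, because it removes the incisions and can increase strand displacement by polymerase δ. Establish mispair dependence separately with Msh2-Msh6(F337A), which is defective in mispair binding.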